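**Study guide: Who else is labeled?**

A hasty reader takes every dividing NG2-positive cell in irradiated brain for a precursor of myelin-making cells. But dividing microglia, the resident immune cells, can also stain for NG2, and are branched too. They swell the count unless a second stain, Iba1, exposes them.

When a trusted label meets new conditions, other cells may share it, and shape may not tell them apart.

**Apply it**

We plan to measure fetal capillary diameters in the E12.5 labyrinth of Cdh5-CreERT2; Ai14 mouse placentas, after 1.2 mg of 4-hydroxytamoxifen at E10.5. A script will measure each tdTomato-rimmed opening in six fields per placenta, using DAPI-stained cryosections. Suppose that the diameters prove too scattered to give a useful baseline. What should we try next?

Here too, one borrowed label and a shape define the object, so anything sharing both gets measured.

| Part | Brain | Placenta |
|---|---|---|
| Target | Precursor | Fetal capillary |
| Label | NG2 | tdTomato |
| Shared shape | Branches | Ring |
| Also counted | Microglia | Trophoblast-lined maternal space |
| Independent identifier | Iba1 | Endomucin or CD34 |

The script will find too many capillaries and give them the dimensions of maternal spaces. More fields would only sample the same mixture.

Starting from maternal blood, this pulse gives labeled sinusoidal giant cells, labeled syncytiotrophoblast I (MCT1-positive), unlabeled syncytiotrophoblast II (MCT4-positive), and mostly labeled fetal endothelium. About 70% of hematopoietic progenitors are also red. The trophoblast signal probably reflects Cdh5 expression there.

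Next, stain for both MCT1 and MCT4 and locate the red rims by confocal microscopy. Those on the maternal side of the MCT4 band are trophoblast. Then rerun the script on adjacent sections, accepting only openings lined by Endomucin or CD34.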